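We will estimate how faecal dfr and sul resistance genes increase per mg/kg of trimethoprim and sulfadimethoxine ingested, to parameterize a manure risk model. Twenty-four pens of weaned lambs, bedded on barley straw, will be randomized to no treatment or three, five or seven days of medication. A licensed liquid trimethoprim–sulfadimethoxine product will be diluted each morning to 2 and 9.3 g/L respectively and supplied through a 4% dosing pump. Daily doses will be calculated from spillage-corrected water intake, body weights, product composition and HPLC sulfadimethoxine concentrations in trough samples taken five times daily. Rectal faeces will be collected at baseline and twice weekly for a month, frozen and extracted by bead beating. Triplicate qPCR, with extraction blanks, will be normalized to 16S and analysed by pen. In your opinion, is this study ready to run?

A slope per milligram ingested depends on both drugs travelling from bottle to lamb as assumed. Here they are diluted into a stock, wait there for up to a day, and are then diluted twenty-five-fold by the pump. The nominal trough concentrations are 80 mg/L trimethoprim and about 370 mg/L sulfadimethoxine.

The two molecules fare differently during that wait. Liquid combinations typically rely on alkalinity to dissolve the sulfonamide and organic cosolvents to dissolve trimethoprim. Adding water weakens the cosolvent while probably leaving the stock alkaline. Sulfadimethoxine remains a soluble anion, but trimethoprim, a weak base, is largely uncharged and dissolves to only roughly 0.4 g/L. At 2 g/L, it is liable to crystallize and settle. The pump would then draw depleted liquid or occasional slurry. Licensing does not guarantee stability at this intermediate dilution.

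Sulfadimethoxine measurements could therefore look correct at all five daily samplings while lambs receive a fraction of the trimethoprim inferred from product composition. Their gut bacteria would experience weaker selection for dfr and less synergy between the drugs. The model could consequently understate resistance gained per milligram of trimethoprim.

Other risks are less persuasive. Poor palatability and spillage are captured by measured intake. Ruminal degradation of trimethoprim is part of the real response to an ingested dose in weaned lambs. Straw could recycle some excreted drug and bacteria, but that belongs to the pen-level treatment effect, and untreated pens track the background. Freezing and bead beating suit DNA measurements, while 16S normalization gives an interpretable relative abundance.

The study is not quite ready, because unnoticed trimethoprim underdosing is likely, although its extent depends on the formulation. Two changes are justified. Replace the concentrated stock with medicated water prepared directly at final strength, well below trimethoprim's solubility limit. Also measure trimethoprim in the existing trough samples, so that each drug's dose comes from its own concentration.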